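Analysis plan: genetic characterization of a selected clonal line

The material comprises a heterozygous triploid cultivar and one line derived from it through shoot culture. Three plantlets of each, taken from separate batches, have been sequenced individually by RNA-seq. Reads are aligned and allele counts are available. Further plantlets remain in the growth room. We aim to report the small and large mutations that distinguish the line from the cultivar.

Baseline. We will use sites heterozygous in every parental replicate, requiring depth above 10 and at least six reads for each allele. Comparisons between parental samples will define background.

Large events. Derived samples will be neither pooled nor required to agree. They may contain different cell lineages, and a single intact plantlet would veto a deletion carried by most of the line. Each will be scanned against the baseline for full or partial allele loss, using both broad windows and consecutive runs. With sites removed by SNP-cluster filters restored, we will check whether the remaining heterozygous sites approach 1/2. Shared and sample-specific regions will both advance.

Validation. Two sites per region will be sequenced in genomic DNA, and digital PCR will establish copy number. Prevalence will be estimated from several dozen plantlets, and chimerism from multiple organs per plant, with parental controls throughout.

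Point markers. These must occur in all three replicates, be absent from related cultivars, and validate in independent plants.

Limits. Unexpressed and homozygous regions cannot be assessed, boundaries will be approximate, and causation will remain untested.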